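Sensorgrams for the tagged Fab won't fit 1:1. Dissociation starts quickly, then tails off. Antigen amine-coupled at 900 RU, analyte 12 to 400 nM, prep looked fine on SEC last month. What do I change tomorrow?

Lower the antigen density first. At 900 RU, my best bet is rebinding, compounded by mixed sites from random amine coupling. The other main suspect is Fab dimer or aggregate formed since last month, which binds avidly and leaves a slow tail.

1. Repurify the Fab by SEC in the morning and use the center of the monomer peak without reconcentrating.
2. On the old surface, compare old and fresh Fab at 100 nM. A smaller tail with fresh material implicates aggregate. Then compare 10 and 100 µL/min, since flow dependence indicates mass transport and rebinding.
3. Make a surface with an Rmax of 20 to 50 RU. For a 50 kDa antigen, that means coupling roughly 50 to 100 RU, allowing for inactive protein.
4. Run at 50 µL/min with 0.05% Tween 20, using a threefold series spanning about 0.1 to 10 times KD. Subtract both the reference cell and buffer blanks. If Fab sticks to the reference, try 300 mM NaCl.

If fresh monomer is still biphasic at low density, capture the antigen through a unique tag or single biotin. Alternatively, capture the Fab with anti-CH1 and inject the antigen, provided it's monomeric. Should the tail persist, report an apparent steady-state KD if the injections plateau, since a better fit to a complex model proves little.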